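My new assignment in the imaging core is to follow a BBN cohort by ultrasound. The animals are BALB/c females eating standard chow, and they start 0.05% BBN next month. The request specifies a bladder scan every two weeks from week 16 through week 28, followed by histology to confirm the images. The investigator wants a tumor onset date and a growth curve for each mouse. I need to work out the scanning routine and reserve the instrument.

If I keep the probe over the bladder, I could record normal scans while these mice die of cancer. This strain and sex, on this regimen, mainly develops invasive carcinoma of the renal pelvis or ureter. I should expect it in well over four-fifths of evaluable animals by weeks 17–20, with bladder cancer in a fifth or fewer.

The booking also starts too late, since invasion can appear around week eight and deaths before week 20 are common. I will propose scanning both kidneys, the ureteral regions, and the bladder from baseline until about week 17. Checks of weight, posture, drinking, and urine color will begin in month one. I will also ask that nobody change the feed, which can alter the tumor site.

Ultrasound can miss small lesions, so every mouse, even one found dead, needs both pelves, both entire ureters, and the bladder sectioned. Wasting with normal drinking will count as suspected upper tract cancer until histology settles it. The timing comes from sparse evidence, so I will try the schedule on a pilot group.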